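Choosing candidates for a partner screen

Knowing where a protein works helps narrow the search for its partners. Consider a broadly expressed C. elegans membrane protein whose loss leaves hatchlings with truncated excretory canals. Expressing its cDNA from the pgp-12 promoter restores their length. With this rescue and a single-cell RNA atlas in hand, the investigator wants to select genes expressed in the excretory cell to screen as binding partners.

Establish the site of action before filtering the atlas. The pgp-12 promoter also drives reporters in other embryonic tissues, and canals start growing before hatching. If rescue originates elsewhere, an excretory filter could discard the real partners.

Follow the same promoter fragment through embryogenesis with a reporter. If additional cells are labeled, repeat the rescue using the cleaner 785 bp T28H11.8 promoter. Success justifies the filter. Failure leaves the question open, because this driver starts late, so retain candidates from other tissues until cell-specific depletion or mosaics settle it.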